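Dear student,

What does a control prove by passing one test? D-serine fails to replace the nutrient L-serine in yeast, so it appears inert. Nevertheless, high doses share some of the nutrient's ability to prolong survival, for reasons nobody knows. Anyone using it as the sole baseline undervalues L-serine.

Similarly, control cells taken through gene-editing selection can retain a protein's essential function while making far less of it than their parents did. A knockout compared with them may seem to change little, though that masking remains only a possibility. Each control looks normal by one criterion while resembling the experimental group by another. I thought of both on reading your draft.

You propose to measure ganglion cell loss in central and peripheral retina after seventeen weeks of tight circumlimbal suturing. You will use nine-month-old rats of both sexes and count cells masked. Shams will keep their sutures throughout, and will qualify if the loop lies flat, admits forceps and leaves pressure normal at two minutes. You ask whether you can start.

You too are certifying a manipulated control by tests that cover only part of what it might do. Any treatment-like activity that they miss gets deducted from your effect. Your three criteria correspond to the yeast's feeding test, except that what they miss lies in the future. A loop can meet them all and still cause persistent hypertension three to five weeks later, even after the eye has stopped growing. It probably tightens, though why is unclear. Affected shams could lose roughly a fifth of their ganglion cells, making the damage from tight sutures look slight.

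Replace those criteria before starting. A sham should be very loose, its exposed segments arching visibly above the conjunctiva when the knot is complete. Photograph some pilot eyes, watch their pressures for five weeks or longer, and reproduce the fit of those that remain normal. Then measure every group weekly through week seventeen. Specify beforehand that shams need at least 80% of readings below 20 mmHg, check that cutoff against your baselines, and report every exclusion.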